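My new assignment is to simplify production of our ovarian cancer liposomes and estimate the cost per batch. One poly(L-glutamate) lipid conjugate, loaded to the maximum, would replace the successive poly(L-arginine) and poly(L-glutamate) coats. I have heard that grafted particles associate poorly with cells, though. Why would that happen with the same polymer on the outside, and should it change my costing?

The cause is unsettled. A polymer brush might obstruct contact, repel cells or exclude helpful proteins, while layering probably presents many glutamate side chains together. The effect itself is clear in one ovarian cancer line: dense grafting gives about a tenth of bare association, and layering about ten times bare. It isn't universal, as anchored hyaluronan improves uptake in CD44-rich liver cancer cells. I will compare both formats with bare liposomes in our cells at matched lipid, using washed-cell fluorescence corrected for background and brightness. My costing keeps both coating steps.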